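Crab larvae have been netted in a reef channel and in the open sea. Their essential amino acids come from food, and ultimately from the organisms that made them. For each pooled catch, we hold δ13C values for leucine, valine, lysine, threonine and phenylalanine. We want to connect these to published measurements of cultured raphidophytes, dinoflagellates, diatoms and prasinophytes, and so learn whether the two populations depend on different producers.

Write an alga's value for amino acid i as x(i) = b + f(i), where b is its carbon baseline and f is its group's biosynthetic pattern. Larvae inherit these values with little change.

Subtracting the sample's mean over a panel P cancels the baseline:

c(i) = x(i) − mean_P(x) = f(i) − mean_P(f).

Cultures and larvae therefore need the same P. Centred values sum to zero, so one column can then be dropped freely.

Linear discriminant analysis separates two groups according to D² = dᵀS⁻¹d, where d is the difference between their centred means and S is the pooled within-group covariance. If D depends mostly on one amino acid, leaving that one unmeasured collapses the distance. Published separation thus need not survive trimming to shared columns.

For diatoms and prasinophytes, that amino acid is isoleucine. They overlap on our five, though all four groups withstand losing lysine instead. This is an observation from one library, so check it by recentring, refitting and cross-validating with and without isoleucine. If the pair merges, measure larval isoleucine or pool the pair, accepting that the reef versus offshore contrast may disappear.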